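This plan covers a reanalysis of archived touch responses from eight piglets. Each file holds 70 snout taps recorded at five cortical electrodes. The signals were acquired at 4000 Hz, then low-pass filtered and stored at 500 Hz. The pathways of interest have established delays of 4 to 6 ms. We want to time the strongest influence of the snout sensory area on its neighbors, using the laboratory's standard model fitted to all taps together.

Match the fitting strategy to the rate of the files actually analyzed. Joint General Linear Kalman Filter fits with ordinary constants can overfit kilohertz data and obscure the driver. These files are at 500 Hz and need only three lags to span 6 ms, so the standard joint fit will proceed.

We will fit one third-order model per piglet, with both adaptation constants at 0.03. Its lag matrices yield A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/500). Influence from j to k, measured as squared partial directed coherence, is |A_kj|² / Σ_m |A_km|². We will average this over 20–80 Hz, sum over the other electrodes, and record when the snout area's outflow is greatest.

Its margin over the second strongest source at that moment must have a positive 95% bootstrap interval across piglets. Latency must agree with physiology, and expected recipients must outrank equidistant controls. Since these parameter choices are not widely tested, we will also report results for adjacent orders and constants of 0.02 and 0.05.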